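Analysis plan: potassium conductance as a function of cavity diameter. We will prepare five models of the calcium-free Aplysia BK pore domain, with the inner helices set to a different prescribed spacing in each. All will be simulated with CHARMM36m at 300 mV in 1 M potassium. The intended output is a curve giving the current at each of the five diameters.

Backbone restraints mislead when the aim is to identify this structure's functional state, because they prevent the compaction and drying that lower its simulated current. Here diameter is the controlled variable, and releasing the helices would let it drift from the prescribed values.

We will therefore restrain the backbone throughout equilibration and production, with the same force constant in every model. Current will be calculated as net charge transferred divided by elapsed time. We will average across replicas and plot current, with its standard error, against imposed diameter.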